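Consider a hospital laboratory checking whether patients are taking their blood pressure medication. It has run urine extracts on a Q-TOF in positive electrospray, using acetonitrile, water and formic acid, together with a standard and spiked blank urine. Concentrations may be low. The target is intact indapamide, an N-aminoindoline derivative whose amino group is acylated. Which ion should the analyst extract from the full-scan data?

Use the ordinary protonated molecule, [M+H]⁺, at m/z 366.0674. Set a narrow window suited to your mass accuracy, perhaps three millidaltons either side, match the peak to the standard's retention time, and establish the detection limit in spiked urine.

Some of you will have hesitated at the word aminoindoline. When its amino group is free, such a compound can oxidise so readily that it shows up chiefly with two hydrogens missing. That is why, for indapamide impurity C, we would start at 147.0917 and expect little at 149.1073. We would also need chromatography to tell it from its aminoindole degradant, whose protonated ion has the same formula as that lighter ion.

But look at what this hospital is measuring. In the intact drug, the amino group is acylated, which removes that easy route to oxidation during the measurement. Indapamide gives its expected ion, so there is no reason to move the target down by two hydrogens or add a second trace for that loss. The analyst can process the batch with the usual blanks and quality controls.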